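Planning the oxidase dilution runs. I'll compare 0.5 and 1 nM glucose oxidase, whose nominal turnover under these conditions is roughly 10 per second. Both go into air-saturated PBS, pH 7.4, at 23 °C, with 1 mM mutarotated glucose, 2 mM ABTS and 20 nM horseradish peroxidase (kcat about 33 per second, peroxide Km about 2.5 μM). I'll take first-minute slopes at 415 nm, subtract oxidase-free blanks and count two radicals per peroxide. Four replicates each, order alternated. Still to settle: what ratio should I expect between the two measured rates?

Peroxide production should be roughly 5 and 10 nM per second at the two oxidase concentrations. Over a minute, the faster reaction uses about 0.6 μM each of glucose and oxygen, against 1 mM and roughly 250 μM available, so neither supply changes appreciably.

The peroxide could then accumulate if HRP were too slow. However, HRP capacity is 20 nM times 33 per second, or 660 nM per second, which is 66 times the faster production rate. Peroxide settles at only about 19 and 38 nM, far below its Km and too low for appreciable HRP inactivation. The approach takes a time constant of about 2.5 μM divided by 660 nM per second, or 4 seconds. The peroxide left in this pool lowers a full first-minute slope by a few percent, but by almost the same fraction in both runs. Distorting the ratio would require HRP to approach saturation, meaning a loss of well over 90% of its activity.

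Each peroxide consumed then yields two ABTS radicals. These could disproportionate or be reduced again by the oxidase, but radical reaches only about 1 μM. The 2 mM parent ABTS disfavours disproportionation, and oxygen is a few hundred times more abundant as an acceptor for reduced oxidase. Any constant shortfall from two radicals per peroxide would also cancel in the ratio. The blank removes oxidase-independent colour.

Finally, with an extinction coefficient of roughly 36,000 per molar per centimetre, radical production of 10 and 20 nM per second gives about 0.02 and 0.04 absorbance units per minute in a 1 cm path. These slopes are small but readily measurable.

The expected ratio is therefore very close to 2, with 1 nM oxidase giving twice the rate of 0.5 nM. Omitting the first 10 to 15 seconds would slightly improve the absolute rates without materially changing that ratio.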